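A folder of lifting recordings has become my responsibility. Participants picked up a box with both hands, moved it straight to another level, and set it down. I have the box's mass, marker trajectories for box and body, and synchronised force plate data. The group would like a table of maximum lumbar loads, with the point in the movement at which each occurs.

What catches my eye is that the box starts and finishes on a surface, and nobody measured force at the hands. I can give each hand F = −(m/2)(a − g), using box mass, box acceleration and the gravity vector, but that assumes full support while the weight is still changing over. My maxima could be as much as a quarter too large and sit too close to pickup or placement.

I'll locate both events from box height, quarter the interval, and pull out early and late peaks separately. Anything in the first or last quarter stays provisional.

My key test is the largest vertical pelvis residual, the force the model invents to stay balanced. It should be under 5% of peak net external force. I'll check the root-mean-square equivalent too, though averaging can dilute a spike enough to pass.

Mid-phase values are safer, but they can't stand in for maxima. The table will flag transfer peaks as uncertain and more likely high than low. Since labs disagree about this bias, I'll request lifts with six-axis handle sensors to check it here before we finalise anything.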